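An immunologist would naturally assume that a stain which detects the protein LRRK2 in human cells will also reveal it in mice. Yet normal mouse cells can look just like cells lacking the gene, probably because they hold less protein. A test tuned to an easy target can score a harder one as absent.

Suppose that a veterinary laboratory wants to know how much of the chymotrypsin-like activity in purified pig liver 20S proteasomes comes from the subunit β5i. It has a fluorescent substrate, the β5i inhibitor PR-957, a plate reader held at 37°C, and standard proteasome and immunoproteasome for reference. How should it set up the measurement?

Here too, the handiest reference may respond more readily than the sample, so that weaker responders pass for nonresponders. Immunoproteasome corresponds to the human cells. The mouse cells' counterpart is β1–β2–β5i, an intermediate proteasome found in liver. Any that escapes inhibition will be counted as standard proteasome, lowering the β5i estimate. The difficulty is sensitivity rather than scarcity, so the adjustment belongs in the dose.

In material from engineered human cells, this intermediate needs more PR-957 than other β5i-containing forms. For pigs that is a suspicion to test. Obtain the intermediate, ideally porcine, and titrate it beside both references and the sample from 10 nM to 10 µM. Choose a dose that fully blocks it while sparing standard proteasome. If it is unobtainable, use the highest dose that spares standard proteasome and report a lower bound.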